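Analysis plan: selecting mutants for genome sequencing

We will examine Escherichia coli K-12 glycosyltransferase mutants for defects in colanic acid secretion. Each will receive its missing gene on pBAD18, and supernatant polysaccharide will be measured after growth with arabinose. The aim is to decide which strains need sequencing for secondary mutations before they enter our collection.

Each strain will be scored without glucose at both zero and 0.2% (w/v) arabinose, against its empty-vector counterpart. Induced cultures alone could wrongly flag sound strains. Although untested for our genes, this failure is established for Erwinia amylovora EAMY_2231, which restores secretion uninduced but leaves it near mutant levels when induced.

Poor induced rescue will prompt a comparison of induced wild type carrying gene versus vector. If the gene depresses growth or density-normalized polysaccharide, that failure will not justify sequencing. Strains rescued reproducibly under either condition will enter the collection as complemented.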